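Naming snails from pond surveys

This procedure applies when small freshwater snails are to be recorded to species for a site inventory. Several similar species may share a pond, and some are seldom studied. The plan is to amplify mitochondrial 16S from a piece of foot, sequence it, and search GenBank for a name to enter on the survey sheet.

1. Keep the shell and remaining tissue, because a perfect hit may need revisiting. Among ticks, Ixodes acuminatus 16S exactly matches the apparently flawed I. ricinus mitogenome JN248424.2, which no identity filter excludes. Snail records could mislead similarly.

2. Look up 16S for every candidate snail, including synonyms. BLAST gives no warning of missing species. Cover gaps by sequencing two to five morphologically identified individuals each.

3. Align the query, its best hit and several independently identified records per species over the amplicon alone, since the name rests on that region.

4. Build a bootstrapped maximum-likelihood tree and locate both query and hit. This is the essential check, as it tests the hit's label against other specimens.

5. If a reference sits outside its species, try suspending it until verified. Check whether this helps using known snails excluded from the database.

6. Enter the name if query and hit cluster with that species and all candidates are represented. Otherwise, mark it provisional until morphology and a second marker support it.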